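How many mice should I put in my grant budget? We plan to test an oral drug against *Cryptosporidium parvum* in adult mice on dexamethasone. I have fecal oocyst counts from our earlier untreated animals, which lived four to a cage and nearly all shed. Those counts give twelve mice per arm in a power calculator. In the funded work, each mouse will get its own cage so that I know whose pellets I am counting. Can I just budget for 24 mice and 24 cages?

Your calculation describes grouped mice and may fail for isolated ones. Alone, perhaps only a little over half will shed, at far lower counts, leaving your drug little to reduce. Budget for cages of four, and identify pellets by putting each marked mouse in a clean beaker for ten minutes. Randomize by cage and multiply your twelve by 1 + 3ρ, trying several within-cage correlations. At ρ = 0.2, that rounds up to five cages per arm. The isolation penalty is poorly quantified, so pilot single cages first if you must use them.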